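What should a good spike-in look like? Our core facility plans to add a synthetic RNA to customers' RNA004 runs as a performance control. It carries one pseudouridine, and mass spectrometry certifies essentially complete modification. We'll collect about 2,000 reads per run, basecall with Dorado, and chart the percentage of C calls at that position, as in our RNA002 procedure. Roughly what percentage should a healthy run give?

Most people would first question the purity of the standard, but mass spectrometry has dealt with that.

Notice instead that your measure of success is how often the machine gets something wrong. A measure like that holds only while the machine keeps its old weakness, so a more accurate system can score worse on it.

In your chart the weakness is reading pseudouridine as C, and RNA004 basecalling can largely remove it. You might see anything from a few percent to about a fifth, with Dorado reporting 90% or more modification in the same run. You could then fail good runs or discard a good standard. I can't give a figure for your sequence, because the evidence covers few contexts and labs report mixed results. Check by running your spike-in and an unmodified twin as separate libraries, recording both mismatch and modification calls.

For the chart, drop the mismatch requirement, and don't add C calls to Dorado's modified count. Take reads that match the reference and are classified as modified or canonical, and calculate the modified fraction. Subtract the false-positive rate for that same 9-mer in unmodified in vitro transcribed RNA, using identical settings. Set your acceptance range from repeated runs, and recalibrate whenever the model changes. A passing spike-in won't certify customers' own sites, which still need independent support before being labelled high confidence.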